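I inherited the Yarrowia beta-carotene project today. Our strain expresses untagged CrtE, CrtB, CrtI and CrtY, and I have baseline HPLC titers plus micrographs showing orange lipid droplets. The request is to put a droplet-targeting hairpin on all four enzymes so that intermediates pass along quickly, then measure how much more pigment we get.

All four fusions would be sharing one droplet surface. Anchored proteins appear to compete for that space, so I could displace the enzyme that benefits most. If titer fell, I couldn't tell crowding from a damaged fusion either.

I'll therefore anchor one enzyme per strain. Which substrate most favors oil? Phytoene and lycopene are both very hydrophobic, so I'll calculate solvation free energy in triacylglycerol minus that in water and start with the more negative. If they are close, CrtI and CrtY each deserve a turn.

My first panel will be the parent, my top candidate facing inward, the same enzyme facing the cytosol, and CrtE facing the cytosol, where its charged substrates are. I'll need microscopy for localization and proteinase K protection for orientation.

Only fusions that help alone get combined, and each pair has to beat my best single. I'll blot them separately and together to see whether abundance drops.

The evidence is thin, and some labs co-anchor without loss. That direct comparison will tell me how Yarrowia behaves.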